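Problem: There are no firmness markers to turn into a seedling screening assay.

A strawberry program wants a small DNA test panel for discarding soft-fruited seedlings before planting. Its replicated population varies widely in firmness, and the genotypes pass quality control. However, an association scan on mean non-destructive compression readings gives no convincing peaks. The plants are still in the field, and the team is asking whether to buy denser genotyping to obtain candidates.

The telling detail is that every phenotype came from compressing an intact berry. Such readings may merge skin, flesh, size and turgor, although that explanation is untested. Separate hand ratings of the two tissues can expose associations where compression shows none, and denser genotyping cannot restore information the phenotype never captured. Phenotype again before buying more markers.

1. Calibrate all assessors in a shared session. Use nine points for skin, very fragile to very strong, judged by rubbing with the thumb. Use another nine for flesh, very soft to very firm, judged by squeezing gently.

2. Pick ripe primary or secondary berries, ideally three from each plot in five replicate plantings. Take compression readings while the fruit is unhandled, then rate it that same day. Log both ratings, the date and the assessor berry by berry.

3. Analyze the traits one at a time with rating = genotype + picking date + assessor + error. Make genotype fixed and the other two factors random. Run likelihood ratio tests on date, assessor and block, because date may already account for block. Swap genotype for plot if you need plot values.

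4. Repeat the scan for each tissue using adjusted genotype means weighted by replication. Check each candidate's effect on both tissues, since the directions can differ.

5. Obtain H² = Vg/(Vg + Ve/r) for every trait, with Vg the genotypic variance, Ve the residual variance and r the replicate count. Correlate genomic predictions with held-out means in about 100 random 80:20 partitions. Base the screen on both ratings unless compression matches their heritability and predictive ability. Agreement between readings and ratings is not enough.

6. If many loci are involved, screen by genomic prediction instead of a small panel. Associated markers may not all be independent.

This remedy rests on limited evidence, so let step 5 decide. Extra fruit or tighter temperature control might improve compression, and a destructive penetrometer, which can detect firmness loci, is also worth trying.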